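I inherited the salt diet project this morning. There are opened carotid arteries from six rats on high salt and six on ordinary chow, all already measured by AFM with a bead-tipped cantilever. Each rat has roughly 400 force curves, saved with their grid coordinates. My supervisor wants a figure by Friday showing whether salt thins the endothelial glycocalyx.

My first thought is a median brush length per rat. But these are excised vessels, so some spots will have no detectable coat. Those will still return a length, because the model reads a cell stiffening with depth as a short brush on a stiff body. If salt simply adds bare spots, my median drops and I wrongly announce thinning.

I need labels first, then. I'll keep curves without a modulus plateau, since they may be the bare ones. Each gets shallow and deep Hertz fits and a provisional brush fit. Next I'll run a two-component Gaussian mixture on log deep modulus and log length, keeping the best of many random starts. Long and soft means covered.

The algorithm will split anything, so I must see two real clouds, and patches on the grids. Without staining, "bare" remains a mechanical label.

Friday's figure needs two panels per diet: each rat's covered fraction, and its geometric mean length from covered sites only. Bare lengths get discarded. For cell stiffness, I'll use deep fits where covered and shallow fits where bare.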